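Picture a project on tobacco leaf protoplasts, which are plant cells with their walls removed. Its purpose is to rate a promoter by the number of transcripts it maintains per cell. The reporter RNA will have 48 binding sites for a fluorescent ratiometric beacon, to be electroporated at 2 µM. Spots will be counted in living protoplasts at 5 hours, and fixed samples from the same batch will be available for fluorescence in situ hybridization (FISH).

The promoter maintains N transcripts. Loading changes that to L, and imaging finds a fraction d, giving

spots = N × (L/N) × d.

FISH on loaded protoplasts estimates d, but says nothing about L/N. That ratio exceeds one at 24 hours in human HT1080 cells with a 96-site GFP reporter given 1.6–4.8 µM beacon. A comparable hamster cell reporter shows no rise. Should protoplasts have a rise by 5 hours, the promoter would get credit for the probe's effect.

Find d first. Titrate 0.05–4.8 µM, fix at 5 hours, and perform FISH against the coding region. Match spots in three dimensions, calculating the matched share of both FISH and beacon spots. The working dose is the lowest on the plateau.

Next find L/N. Pulse triplicates identically with no probe, the working dose and 4.8 µM. At 5 and 24 hours, divide each loaded group's quantitative RT-PCR level by the no-probe level.

Keep the working dose if its ratio stays near one, even if 4.8 µM raises expression. If it rises, reduce the dose and repeat both measurements. If no dose satisfies both, rate the promoter by FISH in beacon-free protoplasts.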